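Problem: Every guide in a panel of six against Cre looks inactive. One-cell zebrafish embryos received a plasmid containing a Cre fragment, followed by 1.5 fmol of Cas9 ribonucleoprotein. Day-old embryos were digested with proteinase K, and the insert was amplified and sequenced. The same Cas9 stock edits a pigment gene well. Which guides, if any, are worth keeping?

Isolate nuclei before extracting DNA. Total lysate includes cytoplasmic plasmid, which seems largely to escape Cas9 and can bury real indels. Reinject with about 3 fmol of ribonucleoprotein, twice the genomic dose. Homogenize dechorionated embryos on ice, spin for 8 minutes at 10,000 × g, and remove the supernatant. Pass the resuspended pellet twice through 1 M sucrose (5,000 × g, 8 minutes, 4°C), then lyse it for PCR. This fix has had little testing, so include a cloned target with a proven guide before rejecting any candidate.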